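Dear colleague,

An immunologist would naturally assume that cells which stimulate T cells normally still have their antigen display intact. Yet chloroquine can reduce the display molecules on a cell's surface without weakening the response to added peptide. The peptide is probably so abundant that the remaining molecules are enough.

A microbiologist may likewise trust a reporter gene that dims when bacterial secretion is blocked. A compound can cut secretion by a third or more and leave that reporter shining, probably because only a strong block triggers the dimming. Each observer is watching a response that a diminished system can apparently sustain. Keep them in mind as we turn to your project.

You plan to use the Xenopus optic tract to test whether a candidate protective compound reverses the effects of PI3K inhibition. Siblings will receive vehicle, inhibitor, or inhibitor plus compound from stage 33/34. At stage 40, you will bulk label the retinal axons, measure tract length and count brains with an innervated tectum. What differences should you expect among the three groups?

Both of your endpoints can be met by a small share of the axons, and a score already at its limit can show neither damage nor repair. The axons that arrive are your equivalent of the remaining display molecules or the residual secretion. All three groups may therefore look alike, and you could abandon a compound that works.

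What PI3K inhibition does in this system is stall many axons at the mid-diencephalic turn, leaving a thinner bundle to continue. Please make that thinning your primary outcome. Code the lateral images, measure the width across the tract at the turn, and divide the greatest width beyond it by that number. Keep brains with innervated tecta in the analysis. Expect about 1 with vehicle and about 0.5 with inhibitor. I cannot predict your compound's effect, but a rescue should move the ratio back towards 1. Inspect both widths before believing it, since axons spreading out beyond the turn could imitate recovery.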